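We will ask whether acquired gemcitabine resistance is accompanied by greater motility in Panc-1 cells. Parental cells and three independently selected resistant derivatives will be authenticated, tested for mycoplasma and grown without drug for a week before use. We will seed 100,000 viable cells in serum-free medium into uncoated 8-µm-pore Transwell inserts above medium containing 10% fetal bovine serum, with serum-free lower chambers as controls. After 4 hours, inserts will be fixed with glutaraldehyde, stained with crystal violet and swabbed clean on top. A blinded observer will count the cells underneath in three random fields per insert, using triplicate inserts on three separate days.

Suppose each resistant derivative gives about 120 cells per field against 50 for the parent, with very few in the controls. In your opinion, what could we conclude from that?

If this result later proved misleading, I would look first at what happens between seeding and crossing the membrane. Your serum-free controls show that passage depends on serum, but they cannot tell you whether resistant cells simply attach sooner or fit through the pores more easily. Four hours is short enough for a head start to matter. Still, Panc-1 cells generally attach readily, and the parent clearly can cross. Attachment alone would require roughly 2.4 times as many resistant cells to engage the membrane in every derivative. That seems less likely than a migration difference, and an unswabbed insert fixed early would check it. Easier squeezing through pores would itself be part of migration as this assay measures it.

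I would also consider whether the extra cells came from growth or from lingering drug effects. Four hours is far too short for division to produce a 2.4-fold difference, you seed equal viable numbers, and a week without gemcitabine makes an acute drug response unlikely. Three independent derivatives also argue against one peculiar selected line.

I think you could conclude that acquired gemcitabine resistance in these Panc-1 derivatives is accompanied by about 2.4-fold greater serum-stimulated Transwell migration. That answers your question as posed. It does not show that resistance causes the change, or that the cells are more invasive, since the inserts are uncoated. If you want to distinguish directional chemotaxis from generally increased movement in serum, add a condition with serum on both sides.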